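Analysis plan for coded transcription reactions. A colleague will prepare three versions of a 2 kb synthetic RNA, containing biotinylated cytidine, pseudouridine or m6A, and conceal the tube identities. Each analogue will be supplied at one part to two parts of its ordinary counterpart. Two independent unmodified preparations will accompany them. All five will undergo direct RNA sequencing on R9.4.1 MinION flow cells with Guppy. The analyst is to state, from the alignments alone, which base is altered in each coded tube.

Rationale. Assignments will rest on individual positions ranked against controls. Mismatches pooled by reference base would mislead here: biotinylated cytidine and pseudouridine both raise errors chiefly at U, while m6A can leave the totals looking unmodified. Two of the three tubes could therefore be misread.

Procedure.

1. We will process all five libraries with identical base-calling and alignment settings.
2. At every reference position in each library, we will calculate the error rate as mismatches / (matches + mismatches).
3. We will subtract the mean control rate at each position from the coded sample's rate there. Normalizing matters because U is the most error-prone base even without modification. Subtraction is our working choice, as the best formula remains unsettled.
4. We will sort positions by this difference, separately for each tube.
5. We will count reference A, C, G and U among the highest 100 positions and among the lowest 100.
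6. The base enriched at the top relative to the bottom will be that tube's candidate.

Interpretation. Ranking recovers C for biotinylated cytidine, U for pseudouridine and A for m6A. It identifies the base without identifying its chemistry, so m5C or hm5C would also return C. We will not extend it to 2′-O-methylation, where it fails at partial substitution and can name the wrong base at full substitution. Nor will we draw conclusions about lower proportions, mixtures or cellular RNA.

Acceptance. Performance is established for a single template, so we will first apply both pooling and ranking to an openly labeled biotinylated cytidine standard made from ours. We will also rank one unmodified preparation against the other. If ranking misses C in the standard, or the controls alone produce comparable enrichment, the tubes will go to mass spectrometry. Otherwise, we will record the ranked assignments as final before opening the code.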